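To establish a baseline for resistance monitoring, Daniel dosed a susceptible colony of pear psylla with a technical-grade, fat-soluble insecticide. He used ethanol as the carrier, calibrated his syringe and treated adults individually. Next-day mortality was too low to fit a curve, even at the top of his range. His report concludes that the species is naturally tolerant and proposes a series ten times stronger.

The report's conclusion is premature. Calibration establishes what lands on the insect, while mortality depends on what gets inside. Technical material lacks the adjuvants usually present in commercial products, and even a perfect solution can seem harmless without a wetting agent. Stronger doses might produce a curve, but could leave the baseline many times too high.

Daniel should first repeat his present range in ethanol containing 0.01% (v/v) Tween-80. One milliliter of a 1% stock brought to 100 mL gives enough for the insecticide stock, all dilutions and the control. Diluting with plain ethanol would make the surfactant fall along with the dose.

Little is known about how well this carries across species, so he should treat a second group from the same cohort without Tween-80 and compare each group with its own vehicle control. Fewer than one in ten controls should die. Killing that depends on the surfactant would point to a formulation problem. Higher doses or a new solvent become sensible if both groups survive. Later field samples must be tested in the same vehicle as the baseline.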